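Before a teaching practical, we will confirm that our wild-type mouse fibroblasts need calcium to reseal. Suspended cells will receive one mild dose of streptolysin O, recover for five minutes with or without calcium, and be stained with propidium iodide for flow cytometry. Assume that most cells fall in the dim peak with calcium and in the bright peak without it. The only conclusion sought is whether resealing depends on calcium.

The essential step is to compare tubes that differ only in calcium, prepared from one cell suspension and one toxin dilution.

More elaborate scoring matters when genotypes are compared for a partial defect. There, a mild dose and a valley gate can overlook a right-shifted dim peak, whose cells have in all likelihood not closed completely. Reports of that effect vary by laboratory, so such comparisons call for a local check with several doses and a second gate at the untreated population's upper edge. Here, withholding calcium carries most cells right across the valley. A small shift within the dim peak could not alter the answer, so one dose and the ordinary gate suffice.

1. We will wash the cells in cold calcium-free buffer and reserve toxin-free controls for both recovery buffers.
2. We will bind toxin to the remaining cells for five minutes on ice and divide them equally.
3. All tubes will spend five minutes at 37 °C, with or without calcium, and then return to ice.
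4. We will add propidium iodide to 50 μg/ml, wait five minutes, and acquire at least 10,000 cells per tube at fixed settings.
5. After excluding debris and doublets, we will place one gate in the valley and apply it to every file.
6. We will inspect the toxin-free controls to make sure that calcium withdrawal alone does not make cells bright.
7. We will subtract the bright percentage with calcium from that without it, and repeat the experiment on separate days.

If the controls stay dim and omitting calcium consistently leaves most treated cells bright, we will conclude that resealing requires calcium and use this simple design for the practical.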